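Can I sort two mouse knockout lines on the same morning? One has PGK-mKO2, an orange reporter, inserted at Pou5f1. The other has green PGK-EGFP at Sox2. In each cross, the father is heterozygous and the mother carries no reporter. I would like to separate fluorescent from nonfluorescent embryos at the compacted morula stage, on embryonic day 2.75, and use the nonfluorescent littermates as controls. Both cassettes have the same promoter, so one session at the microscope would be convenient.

That morning is workable for Pou5f1 but too early for Sox2. When inherited from the father, both reporters start out weak in mouse embryos. The orange one is weak until the 8-cell stage, and the green one until the blastocyst stage, about a day later. Your Sox2 control dish would therefore collect carriers that have yet to brighten.

Schedule Pou5f1 sorting from the compacted morula stage on day 2.75, and Sox2 sorting from the early blastocyst stage on day 3.75. How often those earliest sorts overlook a carrier is not established, so run one pilot for each line before relying on them.

1. Mate a heterozygous male with noncarrier females. About half the embryos should inherit the reporter.
2. Culture the embryos in separate, numbered drops.
3. Image each at the intended sorting stage, then daily through the late blastocyst stage. Keep illumination, exposure and gain fixed.
4. Record bright or dark for every embryo at every session, before you know its genotype.
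5. Genotype each embryo by PCR and compare the result with its scores.
6. If the first scores match the genotypes, adopt that stage. If only later scores match, sort later or genotype each experimental embryo. If none match, use another marker.

Keep a tally during routine work. The expected bright fraction equals the transmission probability multiplied by the fraction of carriers you can detect. With your fathers, that is one half when every carrier is visible. Single litters fluctuate, but a consistent shortfall suggests carriers are staying in the dark pool, so genotype that pool if you see one.

You could use ordinary sorting for both lines in one session at the late blastocyst stage, when both are past their weak period. Since you want younger embryos, book two mornings and run the pilots first.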